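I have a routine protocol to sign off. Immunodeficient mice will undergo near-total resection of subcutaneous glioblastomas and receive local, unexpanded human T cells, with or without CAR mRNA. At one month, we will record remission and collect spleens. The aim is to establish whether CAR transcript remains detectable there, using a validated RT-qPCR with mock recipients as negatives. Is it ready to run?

These controls get active cells, and a comparator that does the treatment's work can conceal a benefit. Here, unexpanded mock cells may well clear 80–100% of tumors. If I were testing efficacy, I'd make burden during days 2–8 primary and consider a brief expansion.

But those cures can mislead me only if my conclusion depends on a difference in tumor control. I need the mock animals to supply tissue that has never received CAR mRNA. Cured or not, they have no CAR transcript, so they remain valid negatives. I'll approve the protocol with its unexpanded cells and one-month collection unchanged.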